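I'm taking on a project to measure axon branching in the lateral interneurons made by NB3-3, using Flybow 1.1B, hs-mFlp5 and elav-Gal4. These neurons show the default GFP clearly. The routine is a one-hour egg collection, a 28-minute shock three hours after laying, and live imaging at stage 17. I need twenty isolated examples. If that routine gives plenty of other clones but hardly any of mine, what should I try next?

I needn't blame a weak driver, because the default GFP shows that it works in these cells. What stands out is a fixed induction time, chosen without regard to when my particular founder appears. A transient signal can mark its early neighbours efficiently and have faded by the time it is able to respond.

NB3-3 is a late-delaminating neuroblast, so three hours is a poor time for it. Screening more embryos would be slow, and a longer shock would probably crowd the cord with unwanted clones.

Flybow seems to switch in neuroblasts after delamination, often after a first division, rather than being inherited from the neuroectoderm. Stages 5–8 serve the early lineages, while mine needs a separate cohort at stage 11.

I'll shock that cohort 6–7 hours after laying at 25°C, for 28 minutes at 37°C. Then I'll hold it at 14.5°C for 20 hours and rewarm at 25°C for two before imaging. If NB3-3 stays scarce, I'll nudge the shock toward its delamination. The first-born cells may be unlabelled, so I'll report branching per traced neuron rather than per lineage.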